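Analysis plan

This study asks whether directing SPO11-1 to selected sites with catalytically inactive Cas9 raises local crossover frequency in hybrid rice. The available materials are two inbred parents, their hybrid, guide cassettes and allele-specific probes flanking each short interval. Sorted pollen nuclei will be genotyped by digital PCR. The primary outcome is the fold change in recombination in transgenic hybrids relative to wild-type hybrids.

**Source of the observations.** Recombinant calls are the sum of genuine crossovers and assay errors. Errors are expected at roughly 0.1–0.4%, similar to the biological signal, so a direct comparison of hybrids would understate stimulation.

**Construct eligibility.** The fusion will contain genomic SPO11-1 with its introns. A cDNA fusion is excluded because it can fail to complement under an identical promoter, making a negative result uninformative. Callus from seeds of a spo11-1 heterozygote will be transformed, and homozygous mutant regenerants must regain fertility relative to dCas9-only controls. Wild-type fertility will not qualify. Anther protein will be examined for integrity, as free SPO11-1 could account for complementation.

**Line eligibility.** A large pool of hybrid events will be screened for full-length fusion, individual guide abundance and target enrichment by ChIP-qPCR. Most are expected to fail.

**Measurement.** Every run will include the test hybrid, the wild-type hybrid and mixed parental pollen, whose recombinant calls are all false. Poorly discriminating probes will be rejected. Wells of 26,000 partitions will receive 1,000–2,000 nuclei, assuming a 20% genotyping yield.

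**Estimation.** T, C and B will denote recombinants per genotyped nucleus in those three samples, respectively. We will report (T − B)/(C − B) as primary and T/C as secondary. Confidence intervals will come from resampling all three binomial counts, using the same draw of B in numerator and denominator. If C cannot be distinguished from B, we will state that the fold change cannot be reliably estimated.

**Confirmation.** Progeny heterozygous throughout the region will be assayed, including siblings that carry the fusion but lack guides. F2 genotypes will provide an independent baseline, with each plant contributing two meioses.

**Interpretation.** Existing support is weak and findings vary by laboratory, so stimulation will be claimed only if it recurs in our progeny. Where lines differ in both expression and target, an absent effect will not be attributed to either alone.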